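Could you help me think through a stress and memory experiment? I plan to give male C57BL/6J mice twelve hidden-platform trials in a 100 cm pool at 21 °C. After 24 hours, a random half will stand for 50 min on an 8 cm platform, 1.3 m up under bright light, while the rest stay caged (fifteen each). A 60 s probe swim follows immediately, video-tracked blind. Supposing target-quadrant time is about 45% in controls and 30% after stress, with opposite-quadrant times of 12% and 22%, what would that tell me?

Let's follow one mouse through the test day. He learned the task yesterday and has had 24 hours to consolidate it before we assign his group. Now we stand him high up under bright light. Noradrenaline rises within seconds, and corticosterone climbs over the next 15 to 30 minutes. He may settle somewhat, but a short transfer and a 60 s swim leave no time for the hormone to clear, so we test him while he is still stressed. His control also finds 21 °C water unpleasant, but that swim ends before corticosterone can rise much.

Could we simply have tired him out? An 8 cm platform holds all four feet, so he spends most of the time crouching, dry and doing little work. Slower swimming would also mainly shorten his path while leaving its bias towards the target. To lose 15 percentage points, he would need to spend roughly a third of the probe stalled elsewhere, or abandon searching to hug the wall. That is unlikely from fatigue, and we can check speed, floating and wall time in the tracks we already have.

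With chance at 25%, controls at 45% target and 12% opposite are searching selectively, while stressed mice at 30% and 22% have lost most of that preference. We would conclude that acute stress impairs retrieval of a day-old spatial memory, as expressed in searching, since learning was over before treatment began. We would not yet know whether the memory returns after recovery, or which stress mediator is responsible.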